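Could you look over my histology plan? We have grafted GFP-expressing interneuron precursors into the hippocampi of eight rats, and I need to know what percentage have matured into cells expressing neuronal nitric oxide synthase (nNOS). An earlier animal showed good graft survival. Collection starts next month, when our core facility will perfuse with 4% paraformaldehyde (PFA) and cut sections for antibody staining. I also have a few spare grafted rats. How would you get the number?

Change the fixative before you commit the cohort. The core's 4% PFA can make nNOS undetectable in weaker cells, which you would misread as failure to mature. Plan on brief 1% PFA, without any 4% step, as cutting the time alone may not help.

1. Use the spare rats first, because this advice rests on limited mouse evidence and the timing is unvalidated. Under deep anesthesia, decapitate and collect graft-containing blocks.
2. Immerse them at 4°C in 1% PFA in 0.1 M phosphate buffer, pH 7.4, for one, two or four hours. Give another rat the core's treatment.
3. Rinse promptly, support the soft blocks in agarose, cut at about 50 µm and stain everything together.
4. Select the briefest fixation that keeps GFP and morphology intact throughout, and check its gain over 4%.
5. Calculate 100 × GFP somata containing nNOS / all GFP somata per rat, stating the fixation.

Host pyramidal dendrites may light up, so verify overlap in thin confocal planes. Your percentage will be conservative, since it omits cells with staining confined to processes.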